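Calipers, my dear student, are meant to tell us when a mouse's cheek tumor is big enough for an experiment. But they also grip the surrounding muscle, so an almost tumor-free animal can qualify, however carefully the reading is repeated. Imaging gives a better baseline. Any entry threshold is vulnerable when the measurement includes more than the thing being selected for. Now to your proposal.

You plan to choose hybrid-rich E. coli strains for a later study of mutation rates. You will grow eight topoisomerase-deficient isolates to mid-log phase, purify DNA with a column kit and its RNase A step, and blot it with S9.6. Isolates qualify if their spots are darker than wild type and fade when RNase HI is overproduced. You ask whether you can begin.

Your spot, like the caliper reading, admits candidates on a total, and anything extra in it helps them over the line. The muscle here is double-stranded RNA, which S9.6 also binds and RNase A can leave behind. You could build your study on isolates with little excess hybrid.

Muscle, however, is there in a healthy mouse too. This RNA can be most abundant in the R-loop-prone mutant and decline with RNase HI overproduction, so it can pass both your tests. Subtracting wild type won't help.

Please add a step first. Take two 300 ng aliquots of every sample, give both about 2 units of RNase III, and add RNase H to one. After three hours at 37°C, phenol/chloroform-extract, precipitate, and spot equal amounts on one membrane. The double digest should be nearly blank. Choose your isolates by how much signal the added RNase H removes.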